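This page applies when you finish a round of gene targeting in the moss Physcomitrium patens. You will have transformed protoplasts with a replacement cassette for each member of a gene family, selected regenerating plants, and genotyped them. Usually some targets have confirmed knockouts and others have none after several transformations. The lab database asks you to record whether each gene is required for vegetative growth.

The customary entry after several empty transformations is "probably lethal". However, a faulty cassette or difficult locus also fails every time, and in a redundant family these cases can outnumber lethal ones.

1. Record each missing knockout as "Undetermined", because you have not observed what losing the gene does.
2. Estimate the failure rate f from moss targets known to be dispensable, since rates from other organisms may not transfer. Multiply by your number of targets to see how many failures could be technical.
3. Calculate P(essential | failure) = p / [p + (1 − p)f] for plausible essential fractions p, assuming essential genes always fail. This shows how little a failure means when p is small.
4. Seek a verified earlier knockout or inactivate the gene conditionally, because only independent evidence separates the explanations. Confirm the loss and include mock-treated controls.
5. Assign "Essential" if verified loss stops growth, and "Dispensable under these conditions" if growth continues. Omit untested genes from essential totals so that guesses do not become data.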